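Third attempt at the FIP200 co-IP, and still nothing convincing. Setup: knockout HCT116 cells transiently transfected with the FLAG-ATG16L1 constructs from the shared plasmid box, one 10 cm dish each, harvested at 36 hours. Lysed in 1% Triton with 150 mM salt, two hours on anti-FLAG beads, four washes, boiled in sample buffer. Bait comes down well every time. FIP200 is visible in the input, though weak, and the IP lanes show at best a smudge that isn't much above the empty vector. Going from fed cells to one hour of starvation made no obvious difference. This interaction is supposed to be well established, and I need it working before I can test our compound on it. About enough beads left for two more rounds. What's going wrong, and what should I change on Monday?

My best bet is that you're losing a weak interaction in 1% Triton and four washes, with too little FIP200 to start with. It doesn't need starvation, so stay with fed cells.

1. To preserve binding, lyse in 0.3% CHAPS or 0.2% NP-40 with 150 mM salt and inhibitors, use the lysate fresh, and do three quick, cold washes. In parallel, crosslink intact cells with 1 mM DSP in PBS for 30 minutes at room temperature, then quench with 20 mM Tris.
2. To improve detection, pool three dishes per IP. FIP200 is about 200 kDa, so use a 6% gel and overnight wet transfer. Eluting with 3xFLAG peptide should cut the background, and reducing sample buffer cleaves the DSP.
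3. Shared plasmids may not be what their labels say. Send yours for sequencing now, checking the FIP200-binding region around residues 229 to 246, since a mutant would still pull down well. Check the WD40 domain too, as losing a repeat breaks the propeller and can block FIP200 binding with that region intact. This may not hold in every system, so compare any such construct with full-length once the IP works.

Before spending beads, optimise the blot on input alone. Then use one round for verified full-length and empty vector, each with and without DSP. If only DSP works, the complex was falling apart, and you'll need to add your compound before crosslinking.

If neither works, co-express tagged FIP200 for the last round, ideally in HEK293T, with a binding-region deletion as the negative control.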